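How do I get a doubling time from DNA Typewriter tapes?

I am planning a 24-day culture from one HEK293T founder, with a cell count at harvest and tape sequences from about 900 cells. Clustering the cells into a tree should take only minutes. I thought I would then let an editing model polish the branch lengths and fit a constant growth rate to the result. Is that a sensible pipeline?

Best answer: Drop the polishing step. With this cell line and recorder, re-dating a fixed UPGMA topology in SciPhy more than doubles the fitted growth rate. The error enters through the assigned branching times, though why they go wrong is unsettled.

Run SciPhy in BEAST 2 on the tapes and let it sample topology and times together. Give each tape its own editing rate, allow unequal insertion probabilities and fix the origin at 24 days. Budget around two weeks.

Leave the sampling fraction free. Pinning it to 900 divided by your count takes roughly a sixth off the rate and implies about ten times too few cells. Expect the estimate to fall well below the counted fraction, and treat it as an effective parameter.

If you can't spare the time, build UPGMA from distances that respect edit order, multiply all branches by 24/root height, and fit a birth-death-sampling model with the times fixed. Growth will run only slightly higher, but don't quote the node dates.

Take r as birth rate minus death rate. Compare exp(24r) with your harvest count and ln(2)/r with the line's known doubling time, and report ln(2)/r once both agree.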